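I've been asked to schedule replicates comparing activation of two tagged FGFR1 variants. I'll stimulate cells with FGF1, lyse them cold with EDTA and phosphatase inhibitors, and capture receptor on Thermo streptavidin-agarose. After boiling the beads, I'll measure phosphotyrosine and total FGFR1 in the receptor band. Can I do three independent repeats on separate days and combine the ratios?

I'll be boiling a support that may have picked up more than its target. Such passengers inflate a result whenever they are counted with the specific signal. FGF1 can stick strongly to this very resin, which flattens differences in ligand-binding assays and makes FGF2 the starting choice for those.

But am I counting ligand? I'm reading only the receptor band. Leftover FGF1 may well ride along, but it runs far below FGFR1, and it can't drive further phosphorylation once EDTA has stopped the kinase.

So I'll keep FGF1 and book the three days. Each day will include both variants, stimulated and unstimulated, on one gel. I'll divide phosphotyrosine by total receptor, compare variants within each day, and treat the days as my replicates.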